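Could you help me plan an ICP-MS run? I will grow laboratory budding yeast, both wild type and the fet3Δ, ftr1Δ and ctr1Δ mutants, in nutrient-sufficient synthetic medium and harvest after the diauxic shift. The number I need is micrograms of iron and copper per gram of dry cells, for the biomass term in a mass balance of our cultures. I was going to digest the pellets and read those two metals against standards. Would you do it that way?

Yes. These strains and conditions cause trouble when someone uses iron content to detect faulty uptake, because the mutants can have ordinary iron and elevated molybdenum. Your mass balance asks how much metal is in the cells, and direct measurement answers exactly that. Mo cannot supply the amount.

1. Grow four independent cultures of each strain from one batch of medium. Harvest them at the same stage and record each culture's volume. Save fresh and spent medium for the other terms in the balance.
2. Wash each pellet four times with 1 μM EDTA at about pH 8 and four times with deionized water, to remove medium and loosely bound metal. Keep the washes so that you can account for that fraction.
3. Dry the cells to constant weight in acid-cleaned, preweighed vessels, and record the dry mass.
4. Digest them in trace-metal-grade nitric acid, following your facility's procedure. Take empty vessels and a certified reference material through the same process to check contamination and recovery.
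5. Dilute to a known volume and measure Fe and Cu against acid-matched standards that bracket the samples. Use an internal standard for drift and a collision or reaction cell to control the argon oxide interference on iron.
6. Subtract the blank concentration from the sample concentration, both in μg/L. Multiply by the digest volume in litres and any further dilution factor, then divide by dry mass in grams. This gives μg/g.
7. Report each strain's mean and confidence interval. Multiply content by the culture's total dry biomass to obtain the metal held in cells.

A mutant that matches wild type in iron still gives you a valid content measurement. If you later change the medium, measure again, since iron or copper can fall in uptake mutants under other conditions. For this run, enter the measured Fe and Cu directly in your balance.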